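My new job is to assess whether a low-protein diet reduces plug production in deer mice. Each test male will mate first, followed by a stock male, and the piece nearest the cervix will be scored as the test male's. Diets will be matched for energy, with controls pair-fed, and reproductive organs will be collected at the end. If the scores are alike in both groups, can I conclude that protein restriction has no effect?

Most people would ask about unequal calorie intake, but matched diets and pair-feeding cover that.

What bothers me is giving one contributor sole credit for a piece of something that two have built. Adjacent secretions may set together and then snap away from the original junction. The size of a piece then reflects the fracture as well as anyone's output.

I know that in bank voles the cervical piece can contain both males' material, even when it parts neatly from the rest of the second male's plug. If deer mice do this too, stock males could be topping up my test males' scores. Together with unknown losses from the first plug, that could hide a real dietary effect. The vole evidence is thin and gives me no rate for deer mice. Isotope-labelling the stock males and sampling both halves of each piece should reveal whether it occurs.

For the diet question, I'll measure each test male's entire plug in a single mating after at least seven days' rest. I'll also weigh his seminal vesicles at the end, using them as a proxy only if they predict those solo weights. Any possibly mixed plug gets a total mass, missing values for both males, and a place in my reported count of exclusions.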